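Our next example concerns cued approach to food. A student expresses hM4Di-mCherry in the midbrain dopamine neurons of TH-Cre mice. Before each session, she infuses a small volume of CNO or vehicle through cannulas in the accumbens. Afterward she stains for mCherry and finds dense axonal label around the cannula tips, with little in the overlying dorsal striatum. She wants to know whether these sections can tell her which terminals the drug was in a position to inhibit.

Overlay the cannula tips and the likely drug spread on the mCherry stain, and take the labeled terminals within that area as the target. Such staining can mislead when the ligand is systemic, because inhibiting cell bodies can reduce output even from axons with no detectable receptor. Here, however, CNO went into the accumbens, where it acts on the receptors that the terminals themselves carry. Receptor location is exactly what she needs to know. She can check her placements as usual and report that she targeted receptor-bearing accumbens terminals.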